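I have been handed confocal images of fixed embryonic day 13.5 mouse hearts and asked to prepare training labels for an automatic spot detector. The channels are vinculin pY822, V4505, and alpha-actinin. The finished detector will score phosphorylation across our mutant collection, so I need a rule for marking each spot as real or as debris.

I could require V4505 under every accepted spot, but that would teach the detector to erase most of the biology. At this age, pY822 is chiefly in cytoplasmic puncta that this monoclonal misses, perhaps because its epitope is hidden. I will therefore annotate throughout the alpha-actinin-defined cells, whatever V4505 shows, using a cutoff from negative controls. Before labeling, I will check that puncta vanish in newborn Y822F hearts stained alongside wild type. If those are unavailable, phosphatase treatment and a second phospho-antibody will provide weaker support.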